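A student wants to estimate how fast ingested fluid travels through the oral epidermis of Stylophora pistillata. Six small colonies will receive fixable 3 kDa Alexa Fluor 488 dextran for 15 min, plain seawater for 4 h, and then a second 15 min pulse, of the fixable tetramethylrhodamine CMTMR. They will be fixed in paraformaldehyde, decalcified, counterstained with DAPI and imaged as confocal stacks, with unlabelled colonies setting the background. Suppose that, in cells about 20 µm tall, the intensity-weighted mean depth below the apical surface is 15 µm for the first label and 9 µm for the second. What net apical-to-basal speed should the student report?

The tempting calculation divides the 6 µm separation by the 4.25 h between pulse midpoints, giving about 1.4 µm/h. That works only if both labels enter by the same route and travel in the same compartments, so that the second shows where the first was earlier.

If these were two dextrans with different dyes, I would expect charge effects on fluid uptake to be modest and easily checked. But CMTMR, as listed, is not a dextran. It is CellTracker Orange, a small, membrane-permeant dye whose chloromethyl group reacts with cellular thiols. It crosses the plasma membrane directly and can diffuse through a 20 µm cell well within the pulse, labelling the cytoplasm. The dextran enters by pinocytosis and stays in vesicles. A uniformly filled cell would have a mean depth near 10 µm, so 9 µm is about what CMTMR should give whatever the fluid is doing. Subtracting unlabelled background cannot fix that.

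The student should therefore report no speed from this pair. The data show that dextran lies at a mean depth of 15 µm roughly 4.5 h after labelling began, but it could have arrived much earlier and stopped. I would replace CMTMR with lysine-fixable 3 kDa tetramethylrhodamine dextran, confirm that the two dextrans colocalise when given together, and swap their order in some colonies. Several shorter chases would then show whether depth increases steadily, and the slope over that range would give the net speed.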